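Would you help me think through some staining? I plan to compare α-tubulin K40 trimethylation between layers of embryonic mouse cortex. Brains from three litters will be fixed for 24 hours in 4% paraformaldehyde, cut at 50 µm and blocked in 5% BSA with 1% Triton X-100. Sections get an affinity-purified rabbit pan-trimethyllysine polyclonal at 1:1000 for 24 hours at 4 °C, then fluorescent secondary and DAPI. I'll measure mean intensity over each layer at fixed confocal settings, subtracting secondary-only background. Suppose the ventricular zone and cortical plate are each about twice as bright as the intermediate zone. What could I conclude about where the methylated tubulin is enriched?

The interpretation depends on what the antibody binds in a section. A pan-trimethyllysine antibody recognises the modified residue in many proteins, and affinity purification does not make it selective for tubulin. On a blot, molecular weight helps to separate those targets, but in tissue their signals add together. Histones carry abundant trimethylation, including H3K9, H3K27 and H4K20, and 1% Triton gives the antibody access to nuclei. Other proteins, such as eEF1A and calmodulin, contribute in the cytoplasm. Trimethylated tubulin is probably a minor part of this total, and K40 also lies inside the microtubule, where access may be limited.

The size and distribution of the histone contribution both matter. The ventricular zone and cortical plate are densely packed with nuclei, whereas the intermediate zone contains many axons and fewer cell bodies. A roughly twofold difference in the area occupied by nuclei is entirely plausible, and it would reproduce the proposed pattern even if methylated tubulin were uniform or absent. Subtracting secondary-only background does not help, because this is real binding by the primary antibody. Dividing by DAPI might expose the dependence on nuclear density, but would not isolate a tubulin signal.

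The result would therefore show only that total trimethyllysine immunoreactivity is higher in the ventricular zone and cortical plate, most likely because they contain more nuclei. It would not locate methylated tubulin. High-magnification comparison with DAPI should show how much is nuclear, although masking nuclei would still leave other cytoplasmic targets. The comparison needs an antibody specific for α-tubulin K40me3, validated by competition with methylated and unmodified tubulin peptides and trimethylated histone peptides, with its signal normalised to total α-tubulin in each layer. Alternatively, tubulin from microdissected layers could be analysed for K40 trimethylation by mass spectrometry.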